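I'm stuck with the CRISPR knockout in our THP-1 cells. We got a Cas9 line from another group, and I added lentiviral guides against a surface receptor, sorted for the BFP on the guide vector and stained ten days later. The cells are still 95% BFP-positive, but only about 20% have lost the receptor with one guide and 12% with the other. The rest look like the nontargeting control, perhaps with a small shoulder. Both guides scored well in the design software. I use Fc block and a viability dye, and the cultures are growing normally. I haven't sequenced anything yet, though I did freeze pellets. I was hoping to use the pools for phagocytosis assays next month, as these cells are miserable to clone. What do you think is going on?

My best bet is that only a minority of your cells have active Cas9. Silencing is common in THP-1, BFP only reports the guide vector, and both guides gave similarly poor results.

1. Test Cas9 with a validated guide against B2M, staining for HLA class I after seven to ten days. Similarly low knockout points to Cas9. Reselect with the line's antibiotic (often blasticidin), or introduce fresh Cas9 if that doesn't help.
2. The guides may cut poorly or leave in-frame edits that preserve the epitope. Sanger sequence both sites from your pellets now, alongside the nontargeting control, and analyze with ICE or TIDE. Mostly wild-type sequence despite good B2M loss, or mostly in-frame edits, calls for new guides. Abundant frameshifts suggest the exon is bypassed, so target one shared by all isoforms.
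3. Slow protein loss could explain the shoulder, though it's less likely in dividing cells. Restain this week to see whether the negative fraction has grown.

You probably don't need to clone for next month. Sort the receptor-negative cells from each pool, aiming for at least 500,000, and put the nontargeting control through the sorter too. Recover them at around 300,000 per mL in 20% serum, then confirm receptor loss after expansion and any PMA differentiation. If the pools don't stay negative, electroporate Cas9 protein with two or three synthetic guides.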